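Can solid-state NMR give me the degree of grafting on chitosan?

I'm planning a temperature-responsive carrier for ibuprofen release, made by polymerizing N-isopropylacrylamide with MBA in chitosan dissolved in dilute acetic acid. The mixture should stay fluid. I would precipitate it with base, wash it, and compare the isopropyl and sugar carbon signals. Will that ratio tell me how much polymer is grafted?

Those isopropyl signals count attached and unattached polymer alike. With DMAEMA/MBA in dissolved cellulose, free microgel can dominate the polymer's infrared signal despite washing, which is reason to test your mixture.

Precipitate half a sample directly. Dilute the rest with your acetic acid solution, centrifuge and filter before adding base, then wash and dry both equally. Although this cannot establish bonding, it tests for coarse gel. Skip separation if the NMR ratios agree and dark-field microscopy finds no particles in the filtrate. If the separated ratio is much smaller, separate routinely and report any chitosan-bearing pellet too.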